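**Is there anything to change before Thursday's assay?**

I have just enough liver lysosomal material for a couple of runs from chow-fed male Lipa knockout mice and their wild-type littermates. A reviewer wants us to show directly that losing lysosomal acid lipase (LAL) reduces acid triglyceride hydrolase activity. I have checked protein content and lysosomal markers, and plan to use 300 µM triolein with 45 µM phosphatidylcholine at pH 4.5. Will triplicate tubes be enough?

**Best answer:** Triplicates are fine, but change the emulsifier first. Use 33.75 µM phosphatidylcholine plus 11.25 µM phosphatidylinositol, drying both with the triolein before sonication. You can also include 17 µM bis(monoacylglycero)phosphate.

These additions give the droplets the negative charge LAL requires to work well. Phosphatidylcholine by itself is the choice for investigating the liver's other acid lipases, which manage without that charge. With your present recipe, the knockouts could read as high as their littermates, and extra tubes or mice would only make that misleading result more precise.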